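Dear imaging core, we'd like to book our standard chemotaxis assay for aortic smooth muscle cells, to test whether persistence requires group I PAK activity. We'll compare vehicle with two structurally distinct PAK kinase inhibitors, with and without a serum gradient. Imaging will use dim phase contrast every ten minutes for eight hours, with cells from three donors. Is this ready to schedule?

Thank you for the details. Phototoxicity is the usual concern in long recordings, but occasional dim transmitted light should be harmless.

Our hesitation is that the design treats an inhibited protein as though it were absent. It is still there, recruiting its partners, and can push a neighbouring pathway harder than the working enzyme would. Two compounds that trap it in that condition will confirm each other, however different their structures.

For PAK, the working model from fibroblasts is that the inhibited kinase accumulates as a scaffold and boosts PI3K, whose activity then masks the gradient. Inhibiting PI3K as well can bring their persistence response back. Should smooth muscle behave similarly, your comparison would exaggerate the role of catalysis. We can't assume that it does, because experience varies among labs and some cancer lines show reduced phospho-AKT.

Please book a short pilot first, with inhibitor and vehicle at your assay's dose and timing. We'll measure spreading and count cortactin rings in at least 100 cells per replicate, while you blot for phospho-AKT and total AKT.

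For the main run, even if phospho-AKT falls, add 10 µM of the PI3K inhibitor LY294002, alone and with each PAK inhibitor. Dose an hour ahead, and keep both gradient conditions. Repeat the pilot readouts under co-treatment, and confirm that PAK is still blocked. Provided that cells respond to the gradient in LY294002 alone, use that group as your reference, and see whether the PAK defect survives before reporting that catalysis is needed.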